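## TEAD-binding mutants raise T antigen

When you express YAP1 or WWTR1 (TAZ) in virus-positive Merkel cell carcinoma cells, you might expect the TEAD-binding-defective mutants, YAP1 S94A and WWTR1 F52A, to leave viral T antigen at baseline. In MKL-1 cells, however, inducing either mutant raises large T (LT) and small T (ST) transcripts, along with LT protein. Mutant YAP1 also raises ST protein in WaGa, though that rests on an unquantified blot.

The wild-type proteins do the opposite. In MKL-1, they lower T antigen transcripts by roughly half, and LT protein falls too. Using the mutant as your baseline therefore counts its increase as part of the wild-type decrease and exaggerates repression.

The mutants, unable to bind TEAD, may join other activating partners, but the cause isn't established. You need a neutral control either way.

The rise is known for inducible expression in these two neuroendocrine-high lines. Whether it extends to other lines, tumors or mutations at the endogenous locus isn't established, so do not assume the mutants are inert there. In MKL-1, they remain good negative controls for induction of the TEAD target CCN1 and for dense clumping, since they cause neither.

## Measuring repression against induced GFP

Start by comparing wild type and mutant separately with induced GFP in the same vector. Keep the mutant, because it still tests whether repression requires TEAD binding.

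To check your baseline, induce all three lines with 2 μg/mL doxycycline for 3 days and measure LT and ST by RT-qPCR in biological replicates. A twofold change can miss significance by qPCR, so confirm with an LT blot on day 6, refreshing medium and doxycycline on day 3. Include uninduced cultures of each line. If inducing GFP shifts T antigen, that points to a nonspecific effect of doxycycline or overexpression.

If the lines differ before induction, compare their responses by calculating log2(induced/uninduced) for each line and subtracting the GFP value.

For RNA-Seq, start by calling each construct's hits against GFP, then remove a wild-type hit only when the mutant moves it in the same direction. This keeps genes that move in opposite directions, such as LT in MKL-1.

Decide on the baseline separately for each readout. If the mutant closely matches GFP, it is an acceptable baseline for that readout. If it departs from GFP, report each construct against GFP.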